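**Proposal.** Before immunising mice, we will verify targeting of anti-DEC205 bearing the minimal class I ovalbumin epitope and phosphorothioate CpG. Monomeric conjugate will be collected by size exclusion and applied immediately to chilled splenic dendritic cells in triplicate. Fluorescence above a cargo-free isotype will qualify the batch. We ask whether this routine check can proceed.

**Review.** Clumped conjugate would be most reviewers' objection, but size exclusion answers it.

My concern is that everything the assembled reagent does is ascribed to one component. Appended groups can bring stickiness of their own. A mutant kinase's apparent pile-up at the tips of cilia, for instance, vanishes when its green tag is replaced, possibly because that tag self-associates. Your two cargoes are absent from the control, so a poorly selective batch could pass.

Please revise. This epitope binds dendritic cells without DEC205, even on ice, and coupled CpG can make targeted and isotype conjugates nearly indistinguishable. Use a similarly loaded isotype, and report CD8α+ and CD8α− cells separately. Pretreat for 15 minutes with unlabelled antibody (100 µg/ml), free peptide (15 µM) or non-stimulatory phosphorothioate oligonucleotide (5 µM), alone and combined, since one route can mask another. If peptide contributes, move to a longer peptide or genetic fusion, and test again with CpG attached.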